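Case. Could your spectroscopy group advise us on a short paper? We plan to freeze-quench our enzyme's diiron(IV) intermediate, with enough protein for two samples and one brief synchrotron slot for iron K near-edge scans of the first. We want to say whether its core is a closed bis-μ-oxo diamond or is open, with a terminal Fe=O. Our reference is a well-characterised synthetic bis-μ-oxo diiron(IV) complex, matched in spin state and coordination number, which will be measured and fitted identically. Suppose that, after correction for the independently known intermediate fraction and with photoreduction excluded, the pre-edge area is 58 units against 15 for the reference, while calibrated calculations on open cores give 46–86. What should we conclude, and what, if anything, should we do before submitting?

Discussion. The pre-edge gains most of its intensity from iron 4p character mixing into the 3d orbitals when the site loses inversion symmetry. A short terminal Fe=O does that very well, so 58 against 15 naturally suggests an open core. The question is what else could produce it.

Photoreduction and the intermediate fraction are accounted for, and spin state and coordination number are matched. Stray metallic iron from the quench apparatus or cryostat would absorb in this region and affect a dilute protein more than the reference. However, enough to supply some forty units should visibly distort the rising edge, so I doubt that explanation.

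The reference itself is harder to dismiss. Besides supplying a closed core, it supplies its own ligands and symmetry. Synthetic diamonds generally have fairly regular surroundings, whereas a protein can impose unequal donors and hydrogen bonds. If each iron had one short and one long bridging bond, it would acquire some Fe=O character while the ring stayed closed. Identical fitting cannot remove that difference.

Do the calculations exclude this? They show that open cores can give 58, but say nothing about what closed cores can give in your site. That side of the comparison rests on one molecule. I do not know that a distorted diamond would reach 58, but it is a real risk, and repeating the scan would reproduce the ambiguity.

Before submitting, therefore, run the same calibrated calculations on closed cores with the enzyme's ligands, including asymmetric bridges. This costs neither protein nor beamtime. Make the second sample with oxygen-18 and compare it with the first by resonance Raman, if the intermediate tolerates the laser. From general knowledge of these compounds, I would expect a terminal stretch around 800–850 cm⁻¹, shifting down by about 35, and diamond modes nearer 650–700. An absent band would settle nothing.

For now, conclude that the iron sites are strongly distorted from inversion symmetry, consistent with an open core. Assign it as open only if plausible closed models fall well short or the terminal stretch appears.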